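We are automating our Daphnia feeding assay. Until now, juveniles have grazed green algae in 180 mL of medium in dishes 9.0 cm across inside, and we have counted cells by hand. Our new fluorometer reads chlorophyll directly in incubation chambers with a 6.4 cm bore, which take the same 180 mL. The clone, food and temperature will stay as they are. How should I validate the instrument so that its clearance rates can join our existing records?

Most people would calibrate fluorescence against cell counts and run algae-only blanks. Do both, but neither will reveal a change in the grazing itself.

Your ratio of water depth to diameter rises from 2.8/9.0, about 0.3, to 5.6/6.4, about 0.9. In taller, narrower water, Daphnia rest more, swim more slowly and probably meet less food. Expect lower clearance even with identical blanks and ample oxygen.

The best fix is to keep incubating in the dishes and use the chambers only to read the suspension after removing the animals.

If you need readings during grazing, run both shapes side by side first, each with about six grazed vessels and six blanks. Match body size, stocking density, starting food and intermittent mixing. Calculate clearance as V × ln(Cc/Cg)/(Nt), from volume V, final blank and grazed densities Cc and Cg, animal number N and duration t. Confirm that oxygen and blanks agree between shapes, and measure the clearance difference before joining the records. A drop in swimming speed cannot serve as the conversion factor.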